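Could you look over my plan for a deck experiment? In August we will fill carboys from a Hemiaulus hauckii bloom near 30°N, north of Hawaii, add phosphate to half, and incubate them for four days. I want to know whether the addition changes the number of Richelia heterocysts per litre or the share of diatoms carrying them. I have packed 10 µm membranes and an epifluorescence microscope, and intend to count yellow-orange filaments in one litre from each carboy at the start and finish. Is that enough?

Add live microscopy, because your filters could read zero in every treatment even if nearly every host is occupied. Richelia in these blooms can fluoresce only red, like the diatom's chloroplasts, and optical interference from the membrane conceals it. Filtering more water will not help.

Keep the measured litre for counting hosts by species. You can also count orange Richelia in Rhizosolenia and H. membranaceus on that filter, although seeing them cannot confirm a zero in H. hauckii.

When you fill the carboys, take a gentle net tow and mount the living catch in seawater on glass. Choose H. hauckii cells from many chains and count them while they are whole. Then press the coverslip to crush them slightly and tease their contents apart. This is the step that matters most, since only some intact cells show their symbionts.

Use epifluorescence optics that pass red light. Call a host positive if it holds a trichome with a terminal heterocyst, whether red or orange, and write down the colour and heterocyst number. Call it negative only once its contents are dispersed. List unreadable cells separately.

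Prevalence is positive hosts divided by hosts scored. Heterocysts per litre equals hosts per litre × prevalence × mean heterocysts per positive host. Always take hosts per litre from the measured volume.

Your treatment might change the ratios, so on the final day gently concentrate living cells from each carboy and score them afresh. Use variation among chains and tows for the starting uncertainty, and replicate carboys for the treatment effect. State that the starting tow represents your collection depth only if the ratios are uniform with depth.

Compare filters, intact cells and crushed cells at the outset and for any new water mass. Filters alone suffice if the symbionts are orange and all three agree. The evidence comes from field observations in one region, so this check matters. Any claim about nitrogen fixation will need its own rate measurement.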